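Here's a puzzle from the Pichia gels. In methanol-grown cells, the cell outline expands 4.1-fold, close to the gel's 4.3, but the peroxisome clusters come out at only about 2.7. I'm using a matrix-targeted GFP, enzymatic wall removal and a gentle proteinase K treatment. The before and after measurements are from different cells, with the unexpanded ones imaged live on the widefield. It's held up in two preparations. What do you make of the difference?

My best bet is that the peroxisomes really are underexpanding, with the measurement exaggerating the gap. Your outline figure suggests wall removal is fine.

- The likeliest cause is incomplete digestion of the matrix. Methanol-grown peroxisomes are packed with crystalline alcohol oxidase, which, once fixed and anchored, could resist both gentle proteolysis and monomer entry. Try two and four times your digestion time, plus overnight at 8 U/mL at room temperature. If that falls short, shorten fixation, omit any glutaraldehyde and soak in cold monomer for an hour before adding initiator.
- Widefield blur may inflate the starting size. A 1.0 µm cluster measured as 1.3 µm turns a true 4.1-fold expansion into about 3.2. Explaining everything requires a 50% overestimate, which is plausible only for small clusters or generous thresholds. Use confocal imaging and center-to-center distances where possible.
- Live and fixed populations may differ through shrinkage or handling. Measure fixed cells from the same harvest, and avoid glucose during live imaging because it triggers pexophagy.

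The quickest check uses your existing images. Scale the expanded stacks down by 4.1, blur them to your widefield resolution and measure them exactly as you did the live ones. If the sizes now match, the discrepancy was optical. Two preparations would share that bias, so repetition doesn't exclude it.

Next, run the digestion series, imaging the same cells in the gel before digestion and after expansion. Cut an asymmetric corner to help find them again. A cluster factor that rises with digestion supports a resistant matrix, while clusters already small before digestion implicate fixation or embedding. Cells induced for only a couple of hours make a useful comparison, as they contain less alcohol oxidase.

If GFP fades before the clusters catch up, switch to formaldehyde and acrylamide anchoring, SDS denaturation at 95°C and anti-GFP staining afterward. Until the factors agree, don't use the gel's 4.3 to calculate peroxisome sizes.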